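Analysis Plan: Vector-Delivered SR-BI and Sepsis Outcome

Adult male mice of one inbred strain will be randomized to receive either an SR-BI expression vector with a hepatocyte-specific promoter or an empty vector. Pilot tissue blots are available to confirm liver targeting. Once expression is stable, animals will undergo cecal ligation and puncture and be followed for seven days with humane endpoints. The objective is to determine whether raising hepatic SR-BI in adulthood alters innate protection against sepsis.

The conventional comparison of two survival curves would confound immunity with adrenal function. Hepatic overexpression can almost eliminate baseline adrenal lipid and restrict septic corticosterone without appreciable adrenal expression. Because evidence from transgenics is limited and may not transfer, we will measure both outcomes in separate cohorts.

Each vector group will be further randomized to methylprednisolone plus fludrocortisone or vehicle. Rescue will be estimated as steroid survival minus vehicle survival within that vector group. Convergence of the treated curves will not count, because steroids may harm empty-vector mice. Any immune interpretation will await these analyses.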